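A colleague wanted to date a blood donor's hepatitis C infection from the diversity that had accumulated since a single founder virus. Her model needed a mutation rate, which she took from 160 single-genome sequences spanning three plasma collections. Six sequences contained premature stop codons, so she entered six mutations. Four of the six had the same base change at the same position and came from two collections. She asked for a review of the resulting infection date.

The date is probably too recent. Stops are not always lethal in vivo, and four matches in so small a sample most likely descend from one mutation. First check for host editing, because hotspots can generate matches independently and need separate analysis, with repeats merged only if shared ancestry is supported. If there is none, count the four as one, leaving three events. Multiply by three and divide by the possible stop-creating substitutions in all 160 genomes. The rate halves, roughly doubling the inferred time since infection. Carry the wide Poisson interval for three events into the date.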